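How can a lean mouse scan as fat as its neighbour? If it is germ-free, it has a swollen gut pouch whose contents the magnetic resonance scanner partly scores as fat. Dissecting and weighing the fat pads gets around this.

Seaweed chemists have similar trouble when they weigh a calcium precipitate and call it alginate. After mild extraction, much of the pellet is other material, as sugar analysis reveals. Both measurements take in more than their names admit.

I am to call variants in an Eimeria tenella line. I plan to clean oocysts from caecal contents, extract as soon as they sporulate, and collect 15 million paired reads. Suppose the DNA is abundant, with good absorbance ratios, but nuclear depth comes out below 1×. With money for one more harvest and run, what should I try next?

My "oocyst DNA" is another inclusive total. Host and bacterial DNA probably pads it, as gut contents pad the scan and other solids pad the pellet. Trusting the yield, I would blame the library and spend my last run on the same mixture.

I cannot dissect out the part I want, but for these oocysts time appears to help. Five weeks of storage can raise coverage roughly fortyfold over harvest day, mostly after sporulation, probably through contaminant decay. The evidence is slim, so I will monitor it.

I would classify the unmapped reads, then hold the new batch in 2% potassium dichromate at about 21°C, shaking, for five weeks. Organellar reads are no reason to hurry. Weekly qPCR should show parasite nuclear copies per nanogram climbing, and when they level off I will wash, bead-beat and extract.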